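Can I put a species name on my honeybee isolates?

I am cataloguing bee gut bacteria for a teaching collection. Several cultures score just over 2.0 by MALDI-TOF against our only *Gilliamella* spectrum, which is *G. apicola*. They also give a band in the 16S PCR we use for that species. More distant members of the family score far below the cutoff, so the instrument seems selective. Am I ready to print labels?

Best answer: Print "*Gilliamella* sp." Rejecting distant relatives doesn't show that you can reject close ones. A sister species may share enough peaks to clear 2.0, and it has no entry to win the match. It may share your primer sites too, so the band adds little.

For a species label, compare genomes with the type strain in both directions and require average nucleotide identity above 95–96%.

Experience is mixed, and the limited evidence I know concerns another genus. Check by adding confirmed sister species to your library and seeing whether fresh spectra separate.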